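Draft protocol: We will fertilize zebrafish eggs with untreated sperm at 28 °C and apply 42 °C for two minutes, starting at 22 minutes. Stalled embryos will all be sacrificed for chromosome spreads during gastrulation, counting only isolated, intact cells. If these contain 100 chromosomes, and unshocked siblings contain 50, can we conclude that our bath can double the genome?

Comments: Overlapping spreads could inflate counts, but you accept only isolated cells.

A borrowed time for a harsh treatment can deliver the intended change while concealing heavy damage. Here, tolerance peaks for unknown reasons near 18 minutes, between pronuclear fusion and prophase, so your later shock may well harm more embryos. That matters when doubling is taken as evidence of health. You are asking only whether doubling occurs, and an ailing embryo with 100 chromosomes answers that as well as a thriving one. The conclusion would stand.

1. Shock at 22 minutes as drafted.
2. Collect embryos lagging one division behind controls.
3. Count several spreads per embryo in both groups.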